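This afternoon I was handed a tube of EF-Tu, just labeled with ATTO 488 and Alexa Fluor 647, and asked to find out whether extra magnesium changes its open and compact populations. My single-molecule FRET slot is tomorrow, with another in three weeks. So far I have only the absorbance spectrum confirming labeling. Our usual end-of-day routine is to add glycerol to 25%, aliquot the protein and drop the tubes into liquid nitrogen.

Keep tomorrow's portion unfrozen, dark and on ice, and freeze only a backup. Even with that glycerol, thawing can unpredictably leave a population at E = 0.9–1, which I could mistake for magnesium favoring the compact state. Tomorrow I will record replicate GDP references, and for the later slot I will label again. Any backup I thaw gets its own GDP run, and I will reject it if its fraction above 0.9 rises beyond the fresh replicates' variation. Shelf life on ice is unknown, so that control applies to unfrozen leftovers too.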